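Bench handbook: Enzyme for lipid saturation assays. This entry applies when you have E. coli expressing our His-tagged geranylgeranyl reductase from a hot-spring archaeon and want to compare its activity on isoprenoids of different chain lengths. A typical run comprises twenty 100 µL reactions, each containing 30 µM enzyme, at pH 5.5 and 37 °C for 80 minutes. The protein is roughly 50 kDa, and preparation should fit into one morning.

1. Skip heat enrichment, even if crude enzyme would do. Reductase that survives heating at neutral pH can largely precipitate at pH 5.5, hiding real activity. Unheated, affinity-purified enzyme tolerates the shift.
2. Size the culture using mg = µM × mL × kDa / 1000. This run needs 3 mg, so allow at least 20 mL of well-expressing autoinduction culture.
3. Lyse for an hour at 37 °C in 0.1 M Tris pH 8.0, 1 mg/mL lysozyme and 0.1 mM PMSF, then clarify.
4. Bind to cobalt resin and wash with neutral buffer to remove host material.
5. Elute in a little 10 mM phosphate, 50 mM NaCl and 25 mM EDTA at pH 7.4. Acidic elution reduces recovery, and imidazole can disturb product derivatization.
6. Acidify only at reaction assembly, with 100 mM succinate. Measure the pH, because the eluate also buffers.
7. Pilot one complete reaction, since this advice rests on limited evidence. Centrifuge afterwards, run supernatant and pellet on a gel, and verify conversion of a known substrate. Gels run before acidification miss the loss.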